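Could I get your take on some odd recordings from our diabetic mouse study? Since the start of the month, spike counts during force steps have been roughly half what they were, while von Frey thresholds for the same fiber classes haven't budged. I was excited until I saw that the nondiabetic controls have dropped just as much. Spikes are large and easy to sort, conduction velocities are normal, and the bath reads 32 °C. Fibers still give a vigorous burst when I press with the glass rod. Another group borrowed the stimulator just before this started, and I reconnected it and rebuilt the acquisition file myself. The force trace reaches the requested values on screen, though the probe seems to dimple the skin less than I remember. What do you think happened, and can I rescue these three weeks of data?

I think the stimulator is delivering less force than it reports, most likely because of a wrong scale factor in the rebuilt acquisition file. If the same wrong conversion is used for command and readback, the trace will look perfect. The shallower dimple fits, as do the normal responses to von Frey filaments and the glass rod, which both bypass the stimulator.

Before changing anything, save the current file and photograph the knobs and cables. Then press the probe onto a balance and run your full series, remembering that 10 mN should read 1.02 g.

- If force is low by a constant proportion, compare the volts-to-mN conversion with an old data file, then check whether the other group changed a gain or range setting.
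- If force is low by a constant amount or plateaus, check the zero, preload and travel limit, and make sure the arm isn't touching anything.
- If force is correct, check whether the tip was swapped, since a wider one dimples less at the same force. Compare ramp speed and the counting window with the old protocol too.

The data are probably recoverable. If the error is reproducible and the settings stayed the same for all three weeks, use the balance readings to relabel each step with its true force. Plot control responses by date to check for a single drop followed by a stable level. If the corrected control curves then overlie your older ones, you can combine the data over the shared force range, with force as a continuous variable and recording period in the model. Don't double the spike counts, because firing isn't proportional to force. You will be missing the highest forces.

If the tip differed or the error can't be reconstructed, analyze these weeks as a separate block, comparing diabetic mice with their concurrent controls. Your conduction velocities and von Frey thresholds stand either way. Once it's fixed, repeat the balance check weekly and after every loan.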